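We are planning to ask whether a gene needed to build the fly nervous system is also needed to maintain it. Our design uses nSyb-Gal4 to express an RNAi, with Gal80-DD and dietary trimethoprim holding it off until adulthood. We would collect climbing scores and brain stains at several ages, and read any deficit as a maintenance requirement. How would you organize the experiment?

The key choice is rearing temperature. Use 18°C together with 1 mM trimethoprim for the whole of development. At the customary 25°C, this driver remains substantially active despite the drug. With Vps13D RNAi, that produces adults that are impaired on arrival, even though nearly every pupa ecloses. A construction fault can therefore pass for a maintenance failure. Your hairpin may be more or less sensitive, but cooling lowers the driver's output and makes repression far more complete, so start there.

Raise a control RNAi in parallel. Choose a cellular feature that loss of your gene disturbs, and score it in both groups before induction, including in newly emerged brains. Normal movement can conceal a faint leak, and so can qPCR on whole heads, which include tissue that never expresses the hairpin.

At eclosion, switch the flies to unsupplemented food at 25°C. Test climbing on day 1 and continue through your age series. Assign defects that precede the switch to development, and rest your maintenance claim on those that appear afterward.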